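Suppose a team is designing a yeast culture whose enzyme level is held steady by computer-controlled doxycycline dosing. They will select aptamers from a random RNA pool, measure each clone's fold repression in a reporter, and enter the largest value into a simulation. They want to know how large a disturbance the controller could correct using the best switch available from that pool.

The simulation inherits the screen's maximum, so consider how a clone reaches the screen.

In Capture-SELEX, an RNA must dock and then be released by ligand. Call those probabilities d and r. Ignoring amplification bias, its frequency after n rounds is proportional to its starting frequency times (dr)^n. Regulatory strength appears nowhere in this expression. Other things being equal, docking half as well costs about a hundredfold over seven rounds.

At final frequency f, screening N clones finds it with probability 1 − (1 − f)^N, so a very rare RNA usually escapes. One doxycycline library does hold a strong yeast switch that stays rare under capture, with its poor docking the likely reason.

Therefore, compare d directly. Load separate bead portions with equal labelled amounts of a well-captured RNA and a known aptamer whose fold pairs the docking sequence.

Column selection needs no docking, but yields far fewer switches, and its pool averages conceal rare ones. The team should keep capture, try a column too if the folded control loads much worse, and screen its late pools as individual clones before fixing the simulation's maximum.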